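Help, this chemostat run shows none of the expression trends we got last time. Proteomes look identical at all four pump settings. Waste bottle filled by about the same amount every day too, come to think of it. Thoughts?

Your dilution rate probably never changed. At constant volume, waste output should track the feed rate, so you likely sampled one growth rate four times.

Check whether the pump speeds up when you change the setting. If not, look for a controller override or the wrong channel. If it does, suspect worn or badly seated tubing, a clogged filter or a blocked feed bottle vent. Weigh the output for 30 to 60 minutes at the lowest and highest settings, then divide flow by working volume to get the actual dilution rates.

For the rerun, keep the feed bottle on a balance and allow at least five volume changes per setting. Keep these proteomes as a measure of variability at one growth rate.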